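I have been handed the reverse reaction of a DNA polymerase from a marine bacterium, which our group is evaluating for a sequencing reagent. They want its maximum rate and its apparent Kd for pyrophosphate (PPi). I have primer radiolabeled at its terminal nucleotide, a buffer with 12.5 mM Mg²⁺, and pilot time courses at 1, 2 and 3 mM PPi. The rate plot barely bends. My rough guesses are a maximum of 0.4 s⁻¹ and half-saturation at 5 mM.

I need to reach about twice Kd,app, or 10 mM, but only about 5 mM PPi stays dissolved with magnesium. Stopping there would leave both constants poorly defined. However, fresh Mg-PPi takes roughly 30 seconds to precipitate, so I can work in supersaturated solution if the two first meet at time zero.

1. I will put PPi with the enzyme–DNA complex in magnesium-free buffer, after confirming that it does not bind this enzyme without metal.
2. I will start with Mg²⁺ plus about 20 µM unlabeled dNTP matching the terminal nucleotide, which prevents label reincorporation and further primer shortening. Then I will quench at intervals and measure labeled dNTP.
3. I will plan times from k = kmax[PPi]/(Kd,app + [PPi]). My guesses give 0.22 s⁻¹ at 6 mM and 0.27 s⁻¹ at 10 mM. Half-lives, 0.693/k, are about 3 seconds, so 15 seconds of sampling is enough.
4. I will time the onset of turbidity in our buffer, since the evidence for this approach comes from one enzyme, buffer and temperature. If precipitation beats the reaction, I cannot use it.
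5. I will check that each time course is a single exponential and that the rates follow one hyperbola. Stalled late points would suggest precipitation. Falling early rates at high PPi would call for a repeat with more Mg²⁺.

It is tempting to scale the rates by calculated metal occupancy, because PPi will tie up much of the magnesium. But if a slower step such as nucleotide release limits the rate, moderately slower chemistry changes little, and scaling could be wrong severalfold. I will fit the rates as measured, and retest if chemistry proves limiting or I need more PPi than total Mg²⁺.

I will report apparent constants, noting that free Mg²⁺ was uncontrolled. Only pretranslocated complexes bind PPi productively, so intrinsic values would need a global fit of forward and reverse experiments that includes translocation.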